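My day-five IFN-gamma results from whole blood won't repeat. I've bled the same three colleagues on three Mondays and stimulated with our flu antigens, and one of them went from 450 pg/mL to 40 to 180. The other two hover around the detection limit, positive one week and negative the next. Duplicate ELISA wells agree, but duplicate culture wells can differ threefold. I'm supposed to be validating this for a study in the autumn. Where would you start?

I'd start with the number of responding cells per well. Threefold differences between cultures with matching ELISA duplicates suggest that each well gets only a handful of flu-specific T cells, and five days of expansion magnifies that chance variation. If you're using 200 µL at 1:10, that's just 20 µL of blood.

From one bleed, compare six to eight replicates of your current setup with 1 mL cultures at 1:5 in a 48-well plate. Include medium, PHA and three antigen concentrations in threefold steps.

- If larger cultures are tighter, cell numbers are the problem. Adopt them, or pool four to six small wells per condition.
- If more antigen helps, choose a dose on the plateau, and freeze single-use aliquots from one lot.
- If scatter follows plate position or dispensing order, suspect evaporation or settling. Fill the outer wells with PBS and remix the blood frequently.
- If replicates tighten but weeks still differ, fix the bleed time, plate within two hours and keep one medium lot. Running all the weeks' frozen supernatants on one ELISA plate will expose any assay drift.
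- If responses stay weak and your antigens are peptides, they may be degrading during culture. This varies between labs, so check them against low-endotoxin recombinant protein.

Your two borderline colleagues will flip around any cutoff, so screen for clear medium and high responders, perhaps two to four weeks after flu vaccination. Then repeat the three bleeds with acceptance limits set beforehand, such as a culture CV under 30%. If that fails, move to ELISpot on batched frozen PBMC.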